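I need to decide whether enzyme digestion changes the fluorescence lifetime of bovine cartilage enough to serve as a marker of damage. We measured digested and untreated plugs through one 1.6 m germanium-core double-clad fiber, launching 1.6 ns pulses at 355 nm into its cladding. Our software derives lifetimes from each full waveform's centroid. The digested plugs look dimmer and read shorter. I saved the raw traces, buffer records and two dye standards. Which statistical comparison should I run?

The natural first move is a t-test on the exported lifetimes, but those values could differ through brightness alone. Recalculate them before testing anything.

Your fiber fluoresces mainly at its launch end, producing a burst about 16 ns before the cartilage emission completes the round trip. Emission filters pass both. If the burst makes up a fraction f of the total, the full-record centroid moves earlier by roughly f × 16 ns. Dimmer plugs have a larger f. By arithmetic, a rise from 5% to 10% would mimic a shortening of about 0.8 ns.

1. Plot buffer and cartilage traces together. Find the early feature common to both and the later pulse unique to cartilage. If the early feature saturated the detector, reacquire with less power or gain.
2. Begin a window at the low point between them, preserving the later pulse's whole leading edge. Extend it over five to seven times the longest expected lifetime.
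3. Inspect the buffer within that window. This separation has only narrow experimental support, so your own blank must confirm it. Subtract the blank if a tail remains. A bump at the cartilage position suggests fluorescent material at the tip, which timing cannot exclude.
4. Remove the constant offset and find the windowed centroid, C = ΣtI(t)/ΣI(t), where I is the signal.
5. In each channel, calculate τ = C(plug) − C(dye) + τ(dye), windowing the dye identically. Check that this recovers your second standard's lifetime.
6. Measure one plug at several tip distances. Its brightness should change while its lifetime stays put.
7. Average the corrected values by animal and treatment. Report the difference with a confidence interval, using a paired comparison if each animal supplied both groups.

A difference that survives, and is large relative to the variation among untreated plugs, is worth pursuing as a marker.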